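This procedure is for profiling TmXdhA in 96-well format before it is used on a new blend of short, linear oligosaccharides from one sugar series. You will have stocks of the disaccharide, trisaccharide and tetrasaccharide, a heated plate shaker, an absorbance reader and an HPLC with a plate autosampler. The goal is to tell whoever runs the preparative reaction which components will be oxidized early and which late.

Most people start by putting one sugar in each well and ranking the rates on the absorbance reader. Those rates do not give the order in a blend, where TmXdhA favors longer chains beyond what its individual constants predict. Absorbance from a mixed well cannot help either, since every sugar reduces the same acceptor.

1. Fill three wells with all three sugars at 5 mM each. These wells matter most, because the enzyme has a choice in them.

2. Fill three more wells per sugar with that sugar alone at 5 mM. They provide the baseline, and the tetrasaccharide wells expose any hydrolysis, which could imitate a preference for long chains.

3. Reserve another mixed well that will receive no dehydrogenase, so that evaporation and background reactions can be recognized.

4. Use 10 mM ammonium acetate at pH 5.5 and 0.2 mM benzoquinone, in a final volume of 250 µL. If the preparative conditions differ, copy those instead, since the ranking must apply to them.

5. Add 1.25 mU dehydrogenase and 3.75 mU laccase per single-sugar well, and triple both for the blend. This keeps enzyme in proportion to total sugar, while laccase recycles the acceptor.

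6. Incubate at 30 °C and 400 rpm in a covered deep-well plate. Leave ample headspace, because laccase needs oxygen.

7. At 1, 3, 7 and 24 hours, pass aliquots through an ultrafiltration plate to remove the enzymes. Early samples are essential, as full conversion erases the differences.

8. Measure every sugar and acid against standards, using hydrophilic interaction chromatography and evaporative light scattering detection. Conversion estimated from mass spectrometry peak ratios runs too high.

9. Plot the fraction of each sugar consumed against time. Rank the sugars from the mixed wells at intermediate conversion, and hand over those curves for planning the preparative run.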